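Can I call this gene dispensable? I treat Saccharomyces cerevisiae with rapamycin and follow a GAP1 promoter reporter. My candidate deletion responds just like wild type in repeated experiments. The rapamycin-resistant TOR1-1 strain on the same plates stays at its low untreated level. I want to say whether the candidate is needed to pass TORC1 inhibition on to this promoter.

Yes, under these conditions. Retained induction is deceptive when a drug also activates the promoter independently of its intended target, covering for the missing relay. Your resistant strain already addresses that. It receives the same rapamycin and does not respond, so the induction runs through TOR. Go ahead with the normal calculation, dividing the deletion's treated-minus-untreated signal by wild type's on a linear scale. Report the ratio with its replicate variation. If it is near one, say that the candidate is not required. You do not need a panel of extra inhibitors.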